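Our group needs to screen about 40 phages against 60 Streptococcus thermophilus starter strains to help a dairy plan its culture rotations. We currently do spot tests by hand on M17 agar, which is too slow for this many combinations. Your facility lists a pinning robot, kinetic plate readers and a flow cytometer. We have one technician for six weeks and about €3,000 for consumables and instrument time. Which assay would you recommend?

I'd use the kinetic plate readers for a liquid growth inhibition screen, then confirm the important results in milk. Your 2,400 combinations fit in about 25 to 30 plates of 384 wells in triplicate with controls, which should be affordable, though check the hourly reader charge first.

Use about 80 µL of M17 with lactose and 10 mM CaCl2 per well, a 1% inoculum and an MOI near 0.1. Seal the plates and read OD600 every 15 minutes for eight hours at 42°C. Include phage-free controls for every strain, and score area under the curve against them. Early growth matters most, because resistant survivors can take over later.

Spend two weeks titring stocks and piloting known pairs, two screening, and two confirming. Retest ambiguous pairs with dilution spots, since plaques demonstrate replication. Then challenge the proposed rotation strains with pooled phages in milk, following pH, because acidification is what the dairy needs and a missed sensitivity is the costly mistake. Rotate strains that share no phages.

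The pinning robot is the better choice if reader time is scarce or many strains clump in broth. Pinning all 40 phages onto each lawn takes just 60 plates per replicate, though clearing can overstate host range. I'd skip flow cytometry, as it is slower and the chains complicate counting.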